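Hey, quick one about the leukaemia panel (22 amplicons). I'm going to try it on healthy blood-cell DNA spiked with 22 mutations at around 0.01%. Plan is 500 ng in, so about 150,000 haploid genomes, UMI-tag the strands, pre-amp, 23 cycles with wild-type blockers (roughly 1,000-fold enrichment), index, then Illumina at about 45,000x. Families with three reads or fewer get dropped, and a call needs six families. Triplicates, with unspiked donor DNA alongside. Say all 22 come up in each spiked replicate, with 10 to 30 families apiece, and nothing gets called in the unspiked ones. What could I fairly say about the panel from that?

The blockers act before sequencing, so your reads sample an enriched pool. Although 45,000x sounds thin for 150,000 genomes, 1,000-fold enrichment lifts 0.01% to roughly 9%. That gives about 4,000 variant reads per locus from around 15 mutant copies, or 30 strands, so over 100 reads per family on average. Depth is ample, and 10 to 30 families fits that input well.

You could fairly say the panel reproducibly detects all 22 tested mutations at about 0.01% allele frequency from 500 ng, with 66 of 66 expected calls across triplicates and no false calls in the unspiked donor DNA.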